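A hasty reader would diagnose iron starvation when the iron-regulated gene hutA rises in Vibrio lacking efflux pumps. In rich medium, the rise actually comes from an envelope stress response that also drives this gene. Any intervention that acts on the production of a signal can counterfeit a change in what the signal stands for.

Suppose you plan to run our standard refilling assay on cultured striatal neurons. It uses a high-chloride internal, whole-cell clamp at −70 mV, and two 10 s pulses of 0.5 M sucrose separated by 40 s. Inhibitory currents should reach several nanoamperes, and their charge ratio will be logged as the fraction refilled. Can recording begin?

As pump loss reaches the gene through stress, sucrose can reach the current through access resistance, though here the signal would fall. In hippocampal cultures, resistance can roughly double by the second pulse, understating recovery. Suspect this in striatal cells too, and amend the plan first.

1. Measure access resistance with a 5 mV hyperpolarizing step about 100 ms before each pulse.
2. Multiply current I by uncompensated resistance R. If this is appreciable beside the driving force V, recalculate the traces as I/(1 − I × R/V), using magnitudes, as a sensitivity check.
3. Log the uncorrected ratio as relative recovery, and compare groups only after checking that their currents and resistance changes are similar.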